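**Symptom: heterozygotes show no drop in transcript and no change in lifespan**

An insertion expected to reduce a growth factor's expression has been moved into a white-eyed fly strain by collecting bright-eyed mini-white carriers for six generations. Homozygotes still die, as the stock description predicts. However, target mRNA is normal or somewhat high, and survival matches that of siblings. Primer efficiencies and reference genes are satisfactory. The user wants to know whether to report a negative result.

**Likely cause.** Selection may have retained a darker, unlisted insertion while the intended, paler allele recombined away. Both can be homozygous lethal, and the wrong line can overexpress the target.

**Remedy.** Before reporting, amplify from the transposon into the flanking gene, including original-stock DNA and a genomic control reaction. If your line lacks that junction, repeat the backcross. Establish a line from every shade among flies of matching age and sex, genotype the founders after breeding, and select by junction product alone. Reconfirm the finished line. Correct heterozygotes may show only about a quarter less mRNA.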